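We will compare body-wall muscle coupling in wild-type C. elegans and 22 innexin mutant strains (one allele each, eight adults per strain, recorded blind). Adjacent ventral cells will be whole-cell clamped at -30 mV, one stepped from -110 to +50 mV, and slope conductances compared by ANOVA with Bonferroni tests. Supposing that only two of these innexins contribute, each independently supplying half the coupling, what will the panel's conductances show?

Your preparation exposes the muscle to glue, dissection, probably collagenase, and pipette solution. These can injure cells or shift calcium and pH enough to close junctions, but every strain gets the same treatment, so they should mainly add scatter. The pipettes also add series resistance, which underestimates strong coupling most and could make a halving look somewhat milder. With junctions of a few nanosiemens and access resistances around ten megohms, that error is roughly 5 to 10%, too small to hide it. Reading current in the unstepped cell keeps ordinary membrane currents largely out of the measurement.

With one allele each, a background mutation could also be blamed on an innexin. However, it would have to substantially reduce coupling in this particular tissue, which few random mutations do. Rescue would confirm your hits, but I wouldn't expect extra ones from this cause.

Assuming loss-of-function alleles, you should see two strains at about half the wild-type conductance and twenty near wild type, with none fully uncoupled. With eight animals each, both should usually survive Bonferroni correction if the standard deviation is around 20 to 25% of the wild-type mean, although greater scatter could leave one short of significance. The double mutant should have almost no coupling.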